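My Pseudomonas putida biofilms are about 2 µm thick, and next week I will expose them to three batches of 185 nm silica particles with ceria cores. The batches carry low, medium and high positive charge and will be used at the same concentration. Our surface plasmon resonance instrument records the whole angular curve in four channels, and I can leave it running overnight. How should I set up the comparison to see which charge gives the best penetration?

Make minimum reflectivity, R, your primary early measurement, and save the curves without individual rescaling. R rises when particles scatter or absorb close to the gold. The angle responds to biofilm loosening as well as particle arrival, and may decline in every exposed channel for something like eight hours.

Reserve one channel for particle-free medium, and repeat the experiment on independent films. Follow R and angle during growth using a local fit to each dip. A temporary bump in R is normal, so wait until both settle before injecting.

Afterwards, plot [R(t) − R(injection)] for each batch minus the same quantity for the control. Order the charges by how soon and how strongly this rises and stays up, relative to differences between repeats. Do not build the analysis around the waveguide feature, which may be weak initially and lost during exposure.

If possible, book 24–48 hours, since a late angle above baseline adds support. These timings rest on one species, so yours may differ. Finish with confocal imaging to distinguish deep particles from restructuring.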